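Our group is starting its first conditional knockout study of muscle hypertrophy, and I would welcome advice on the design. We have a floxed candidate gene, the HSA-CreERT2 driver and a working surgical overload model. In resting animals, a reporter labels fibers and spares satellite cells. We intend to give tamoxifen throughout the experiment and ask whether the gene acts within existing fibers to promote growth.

Your reporter was validated at rest, when satellite cells are quiescent. Under overload their progeny differentiate and activate the skeletal actin promoter, so ongoing tamoxifen may recombine them as well, likely ahead of fusion. A resulting fusion defect could reduce growth, weaken Akt signaling and increase fibrosis, all of which you would attribute to fibers.

Separate induction from loading. Administer tamoxifen on five consecutive days, leave two weeks for clearance, and withhold it from surgery to harvest. That interval is a precaution, and a stable protein may take longer to disappear. Use unoperated muscle to demonstrate loss of the gene, and fiber cross-sectional area to assess growth.

Expect most fibers to acquire a progenitor, with its intact alleles, within two weeks. Map the restored transcript by in situ hybridization, and treat an absent phenotype as undecided wherever restoration is substantial.

Findings differ among groups and direct proof is lacking, so repeat your specificity test on days 3–7 of overload, sorting myogenic cells without excluding the differentiating ones. Extend clearance if they show tamoxifen-dependent recombination.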